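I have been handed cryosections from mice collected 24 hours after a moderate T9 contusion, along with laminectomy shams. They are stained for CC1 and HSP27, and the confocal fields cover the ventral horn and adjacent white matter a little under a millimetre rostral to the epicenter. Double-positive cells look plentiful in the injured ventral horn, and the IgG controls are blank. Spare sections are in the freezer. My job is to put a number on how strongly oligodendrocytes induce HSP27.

Before counting, I need to know what those ventral horn cells are. By 24 hours after contusion, grey matter neurons near the lesion can become CC1-positive, so scoring every CC1 cell as an oligodendrocyte could pass off neuronal HSP27 as glial induction. The shams cannot reassure me, because this labelling appears only after injury. Blank IgG says nothing about cell identity either.

If a fraction f of CC1-positive cells are neurons, my observed rate is f × N + (1 − f) × O, where N and O are the HSP27-positive rates in those neurons and in true oligodendrocytes. That can climb while O stays flat. The evidence for neuronal labelling is thin and qualitative, so I have to measure f myself.

1. I will outline grey and white matter separately, matching distances from the epicenter across animals.
2. I will stain spare sections for CC1, HSP27 and NeuN, then estimate f by comparing CC1 and NeuN overlap within individual cells in injured and sham cords.
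3. I will look for large cell bodies with large, pale nuclei, which suggest neurons. Injury can weaken NeuN, so a negative cell is not automatically glial.
4. I will include SOX10 and require it in the nucleus, alongside CC1, before calling any grey matter cell an oligodendrocyte. This is the step that matters most. Then I will recalculate HSP27 positivity per mouse, separately for confirmed oligodendrocytes and neurons.
5. I will see whether the increase survives. CC1 remains usable in injured white matter, which gives me a more reliable test of oligodendrocyte expression, although it cannot identify the ventral horn cells.

If restaining fails, I will report HSP27 in grey matter cells of unresolved identity that may be neurons, and keep oligodendrocyte claims to white matter. Even "consistent with oligodendrocytes" would go too far.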